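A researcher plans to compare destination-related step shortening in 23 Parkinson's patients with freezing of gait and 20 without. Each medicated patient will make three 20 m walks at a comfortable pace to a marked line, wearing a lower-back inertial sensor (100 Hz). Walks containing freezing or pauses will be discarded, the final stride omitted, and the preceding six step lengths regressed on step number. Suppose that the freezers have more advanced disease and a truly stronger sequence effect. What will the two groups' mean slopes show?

I first wonder about self-selected pace. The freezers will probably walk more slowly with shorter steps, so the same proportional shortening would give fewer centimetres lost per step. If their steps are roughly 10–20% shorter, that flattens their slope by a similar fraction, which would hide only a slight true difference. Faster walkers also brake harder, but much of that happens in the omitted final stride.

Then I consider what discarding walks does besides cleaning the data. It removes the approaches in which shortening was probably worst, mainly among freezers. That could erase the contrast if most of their walks were lost, but medicated patients walking straight usually freeze infrequently, so I expect mild attenuation.

The sensor infers step length from trunk movement and becomes less reliable during shuffling. However, these six steps come from uninterrupted walking, and a steady calibration error would rescale the slope without changing its sign.

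I therefore expect a more negative mean slope in the freezers, with the non-freezers closer to zero, although the gap may be somewhat understated and individuals will overlap. Because the freezers also have more advanced disease, this would show a group difference without establishing that it is specific to freezing.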